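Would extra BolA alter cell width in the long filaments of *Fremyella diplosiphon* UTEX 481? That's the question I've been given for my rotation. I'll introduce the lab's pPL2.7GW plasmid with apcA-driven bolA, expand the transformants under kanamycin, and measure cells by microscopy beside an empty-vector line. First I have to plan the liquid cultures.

Normally I'd use standard selection, but that lyses SF33 and ΔrcaE carrying this construct, sometimes several transfers in. Their working doses, 3.5 and 6 µg/ml, aren't established for UTEX 481. I'll repeatedly passage overexpression, empty-vector and plasmid-free cells in twofold kanamycin dilutions, from standard down to 1/32, checking for pigmented supernatant and blotting for BolA. If health and overexpression hold at standard, I'll stay there. Otherwise I'll choose a lower dose that preserves both and suppresses plasmid-free cells. Failing that, I'll use a tolerated dose and monitor plasmid retention.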